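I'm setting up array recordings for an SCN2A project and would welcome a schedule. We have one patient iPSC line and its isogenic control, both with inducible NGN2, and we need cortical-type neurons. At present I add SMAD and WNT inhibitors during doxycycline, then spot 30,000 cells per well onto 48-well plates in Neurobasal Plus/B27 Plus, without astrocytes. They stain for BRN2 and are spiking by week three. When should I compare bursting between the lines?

Record through week seven, but start a fresh batch with two changes. Your present cells may not be forebrain neurons, and neither spikes nor BRN2 can settle that, since unpatterned NGN2 neurons show both.

Above all, withhold Plus until a week after spotting. Given immediately, it posteriorizes even well-patterned neurons. Also, pattern before induction, because your inhibitors add little forebrain character when given alongside doxycycline.

Use six days of LDN193189 (500 nM), PD0325901 (1 µM) and IWP2 (1 µM), starting in E6 and moving to N2B27 after one day. Wash, and induce for two days with doxycycline (2 µg/mL). Spot in regular Neurobasal with vitamin A-free B27, maturation additives, doxycycline, Y-27632 (10 µM) and RO4929097 (500 nM). Exchange 70% on day two. On day five, follow an hour of mitomycin C (1 µg/mL) with fresh retinoid-free medium containing RO4929097 (100 nM). Start Plus on day seven.

At two weeks, roughly four cells in five should show FOXG1 and TBR1, with HOXA1 low. This hasn't been widely validated, so check sister wells given early, late or no Plus.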